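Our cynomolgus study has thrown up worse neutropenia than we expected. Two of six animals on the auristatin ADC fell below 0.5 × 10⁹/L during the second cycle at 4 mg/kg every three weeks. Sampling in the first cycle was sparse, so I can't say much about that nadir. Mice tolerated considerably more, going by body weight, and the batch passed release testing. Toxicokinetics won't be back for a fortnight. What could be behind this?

The likeliest explanation is ordinary auristatin marrow toxicity. Assuming this is a cleavable MMAE conjugate around DAR 4, neutropenia is usually dose limiting in cynomolgus monkeys at roughly 3 to 6 mg/kg. Mice are poor guides because they are less sensitive to MMAE, and by surface area your dose already equals about 16 mg/kg in a mouse.

I'd consider these causes, in order:

1. The dose is near the marrow's limit. The nadir typically falls one to two weeks after dosing, so you may have missed a similar one in cycle one. Low counts just before dose two would suggest incomplete recovery. Lower the dose for a deep nadir, and lengthen the interval for slow recovery.

2. Those two animals had higher exposure. Check weights, dose records and retained formulation now. Request conjugate, total antibody and free payload measurements, with their samples prioritized. Add anti-drug antibodies, although these usually lower exposure.

3. The antibody binds monkey myeloid cells. Mice would miss this if it doesn't recognize their antigen. Flow cytometry on monkey blood and marrow is the quickest check, followed by CFU-GM against a nonbinding conjugate. A positive result makes human marrow expression the next question.

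4. The material differs from the mouse batch or changed during handling. Release limits can allow meaningful differences in high-DAR species and aggregate. Compare HIC, SEC and free drug, and replace it if it has drifted.

Meanwhile, have the vet assess both animals today, including temperature and the need for antibiotics or G-CSF, recording any treatment because it affects interpretation. Confirm the counts on a smear, and sample all six twice weekly, including reticulocytes and platelets.

I'd hold their next dose until neutrophils exceed about 1.5 × 10⁹/L and the toxicokinetics are back, then resume at 3 mg/kg, with 2 as the fallback. If counts aren't recovering by three weeks after dosing, examine the marrow before giving more.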